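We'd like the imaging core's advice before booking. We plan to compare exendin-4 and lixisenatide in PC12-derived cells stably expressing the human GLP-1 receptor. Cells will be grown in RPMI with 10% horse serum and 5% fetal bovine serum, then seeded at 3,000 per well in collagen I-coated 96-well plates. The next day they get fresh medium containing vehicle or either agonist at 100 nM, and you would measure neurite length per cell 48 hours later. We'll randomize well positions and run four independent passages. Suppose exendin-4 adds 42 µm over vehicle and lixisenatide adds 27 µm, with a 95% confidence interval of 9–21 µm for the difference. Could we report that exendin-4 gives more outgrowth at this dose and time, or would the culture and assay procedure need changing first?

Let's start with whether the two peptides get an equally fair test over 48 hours in 15% serum. Serum contains DPP-4, which would matter a great deal if one arm were native GLP-1. Both of ours have the exendin backbone, with glycine at the second position, and resist that cleavage. Lixisenatide does have a lysine-rich tail, so we might wonder about trimming by other peptidases or sticking to the well. But trimming the tail should leave the receptor-binding region intact, and 100 nM is far above the typical nanomolar or lower potency of both agonists. We would need a very large selective loss, and nothing here points to one.

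Next we should consider the cells. Serum keeps PC12 cells dividing and can restrain differentiation, so low-serum medium might give longer neurites. However, both agonists and the vehicle share the same serum, collagen and medium change, and gains of 42 and 27 µm would show that the assay has room to respond. Could one arm become more crowded and harder to trace? Starting from 3,000 cells per well, these slowly dividing cells should still have space three days later, and we are measuring length per cell. Randomizing positions keeps edge evaporation from systematically favoring either peptide.

Then we can look at what the numbers support. The difference is 15 µm, and its interval of 9 to 21 µm comfortably excludes zero, with the four independent passages providing the replication. We would need concentration curves to claim greater potency or maximal efficacy, and an antagonist or receptor-negative cells to establish mechanism. Our sentence claims neither. If the peptides differ in receptor trafficking or signal duration, that would be an explanation for the result and would leave it standing.

We can therefore book the imaging with the procedure unchanged, and with good confidence. Given those results, we would report that exendin-4 produced 15 µm more neurite length per cell than lixisenatide at 100 nM after 48 hours in these cultures, with a 95% confidence interval of 9 to 21 µm.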